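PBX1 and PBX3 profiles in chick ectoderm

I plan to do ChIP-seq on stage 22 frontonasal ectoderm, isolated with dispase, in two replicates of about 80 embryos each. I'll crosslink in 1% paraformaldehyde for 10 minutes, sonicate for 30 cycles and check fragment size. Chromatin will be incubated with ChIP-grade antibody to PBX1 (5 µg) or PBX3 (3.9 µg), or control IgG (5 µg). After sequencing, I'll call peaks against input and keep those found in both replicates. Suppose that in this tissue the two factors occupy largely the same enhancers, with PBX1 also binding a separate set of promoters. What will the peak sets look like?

My first question is whether the pull-downs will report real binding, since a ChIP-grade label doesn't guarantee performance in chick. PBX proteins are highly conserved, though, and the fixation is conventional, so outright failure seems unlikely. Indiscriminate recovery matters most at open promoters, which could imitate the PBX1-only class. To do so, it would have to be reproducible, exceed input and spare the PBX3 sample. General stickiness should also appear with IgG, while real sites should tend to carry PBX or PBX–MEIS/PREP motifs. I don't expect background to dominate.

I also wonder whether 3.9 µg of PBX3 antibody against 5 µg for PBX1 could manufacture a difference. That gap is only 22%, and affinity matters more than mass. A weaker pull-down, combined with requiring peaks in both replicates, would lose faint sites across the genome, but it would not selectively erase strong promoter peaks while preserving comparable enhancer peaks. I would therefore inspect PBX3 signal at the PBX1-only sites as well as comparing peak lists.

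I expect two substantially overlapping sets, with PBX1 probably the larger. Most PBX3 peaks should coincide with PBX1 peaks at intronic and intergenic enhancers. PBX1 should have an additional group near transcription start sites, where PBX3 signal stays close to background, giving PBX1 a higher proportion of promoter peaks. The overlap will therefore be asymmetric, covering most of the PBX3 set but a smaller fraction of the PBX1 set, with some weak peaks unique to either through thresholding.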